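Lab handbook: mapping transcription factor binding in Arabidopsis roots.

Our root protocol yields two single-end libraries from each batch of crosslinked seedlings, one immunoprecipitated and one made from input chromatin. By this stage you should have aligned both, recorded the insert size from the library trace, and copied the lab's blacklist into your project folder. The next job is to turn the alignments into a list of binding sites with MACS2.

1. Set `--nomodel --extsize` to the measured insert size, excluding adapters, because a short automatic estimate can inflate the peak count.
2. Call peaks at `-q 0.05` both with and without `-c input.bam`, changing nothing else. Supplying input replaces the background estimated from the surrounding 10 kb of ChIP. Wherever sparse or uneven input runs too low, noise can become significant.
3. Remove blacklisted regions, then compare counts and overlaps. A severalfold increase with input is a warning.
4. Inspect shared peaks and each run's unique peaks separately, since strong sites hide weak ones in pooled checks. Compare summits with flanking ChIP coverage, and motif frequency with matched random regions.
5. Keep the input if it mainly adds convincing peaks or removes artifacts. If its additions are mostly flat and motif-poor, use the no-control list, dropping sites with obvious input pileups.
6. Confirm that known targets remain, and record both counts so that others can judge your choice.

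Evidence for this problem is limited and comes from liver, so let your own root data decide.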